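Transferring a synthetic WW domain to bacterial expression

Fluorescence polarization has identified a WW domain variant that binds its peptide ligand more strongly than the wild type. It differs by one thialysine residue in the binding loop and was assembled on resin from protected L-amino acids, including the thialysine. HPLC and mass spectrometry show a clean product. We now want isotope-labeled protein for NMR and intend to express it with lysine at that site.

Hits like this come from coupling ready-made building blocks, whose configuration standard synthesis preserves. Encoding becomes doubtful when thialysine is instead formed from dehydroalanine, because the resulting D/L mixture may have activity that translation cannot reproduce. Here the residue went in as L, so proceed normally.

1. Encode lysine, because it is the nearest natural match and has the same handedness.
2. Confirm affinity with a routine polarization titration, as any small side-chain change can affect binding.
3. If affinity holds, express in labeled medium. Extra stereochemical controls would add nothing.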